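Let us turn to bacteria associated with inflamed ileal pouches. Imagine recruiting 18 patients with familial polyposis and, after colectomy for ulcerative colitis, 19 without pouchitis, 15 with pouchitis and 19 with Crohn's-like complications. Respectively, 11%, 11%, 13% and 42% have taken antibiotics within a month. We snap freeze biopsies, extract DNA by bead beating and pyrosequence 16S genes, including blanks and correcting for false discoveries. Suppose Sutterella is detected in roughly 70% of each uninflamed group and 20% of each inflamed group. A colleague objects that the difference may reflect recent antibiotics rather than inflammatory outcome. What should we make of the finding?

Your colleague's mechanism is reasonable, since antibiotics can push a genus below detection and exposure is uneven. The question is whether it could produce a gap of 50 percentage points.

Take the extreme case in which recent antibiotics always eliminate Sutterella and inflammatory outcome is irrelevant. Detection of 70% in groups with 11% exposure implies about 79% among unexposed people. You would then expect about 68% in the pouchitis group and 46% in the Crohn's-like group, both well above 20%. Pouchitis is the telling comparison, because its exposure is almost identical to that of the uninflamed groups, at two patients each, yet it shows the whole drop. Antibiotics could account for at most about half of the Crohn's-like gap and almost none of the pouchitis gap.

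I would therefore read this as an association between inflammatory outcome and less frequent Sutterella detection that antibiotic use in the past month cannot explain. Repeat the comparison without the exposed patients, expecting the difference to persist with wider uncertainty in the Crohn's-like group. The design cannot tell you whether the loss precedes the disease or follows from it and its longer treatment history, so stop short of calling Sutterella protective.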